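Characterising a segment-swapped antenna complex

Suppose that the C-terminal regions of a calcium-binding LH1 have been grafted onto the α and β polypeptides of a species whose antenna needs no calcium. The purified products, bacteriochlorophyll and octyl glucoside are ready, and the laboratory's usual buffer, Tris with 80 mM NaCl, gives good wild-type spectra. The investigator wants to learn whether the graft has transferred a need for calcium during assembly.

The answer can depend chiefly on ionic strength, I = ½Σcz², where c and z are each ion's molarity and charge. Grafting may leave assembly so weak that, at around 0.06 M, it is visible only with calcium's help. A helpful ion then appears indispensable. Wild type conceals the problem because it tolerates salt, and traditional 50 mM phosphate worsens it by contributing about 0.12 M and precipitating calcium.

The test should therefore begin near 0.02 M. Dissolve 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, without salt or further titration. Mix the matched polypeptides with pigment, and step the detergent down from 0.9% to about 0.64%, watching for the B820 subunit. Leave one portion alone, give another 5 mM CaCl₂, and give a third 15 mM NaCl as an ionic strength control. After chilling to 4 °C, compare assembled and free pigment.

If calcium increases an existing yield, report the fold enhancement and ionic strength. An absent band means only that assembly went undetected in that solution. These salt values have a narrow basis, so establish each construct's tolerance by raising NaCl in stages.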